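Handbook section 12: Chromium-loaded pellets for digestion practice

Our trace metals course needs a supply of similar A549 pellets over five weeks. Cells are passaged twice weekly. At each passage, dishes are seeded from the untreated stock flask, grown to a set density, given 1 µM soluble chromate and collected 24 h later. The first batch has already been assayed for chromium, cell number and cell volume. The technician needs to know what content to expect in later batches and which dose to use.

A first-day value misleads when the same cells are carried through weeks of chromate, because their burden can settle at around a third of it. These dishes all come from untreated stock, so every batch is a first-day exposure. Use the first batch as the guide.

1. Keep the dose at 1 µM and the exposure at 24 h. The cells have no earlier exposure to allow for, so no chronic pilot or dose correction is needed.
2. Hold density and medium volume constant, since both affect how much chromate is available to each cell.
3. Centre the calibration standards on the first batch's digest concentration, because later pellets of the same size should read close to it.
4. Divide chromium amount by cell number times mean cell volume, and subtract the untreated value. This makes pellets of slightly different sizes comparable.
5. Plot each batch on the usual control chart. If one falls outside the limits, check the dosing solution, count and digestion, since this schedule gives no reason to expect a decline.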